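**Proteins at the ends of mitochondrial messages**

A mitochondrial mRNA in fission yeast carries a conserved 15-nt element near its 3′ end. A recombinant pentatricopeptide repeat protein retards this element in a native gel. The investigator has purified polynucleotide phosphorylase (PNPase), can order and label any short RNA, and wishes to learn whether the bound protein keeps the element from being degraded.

A band survives digestion when the protein either denies PNPase a start or halts it midway. Halting can fail: given even an 8-nt tail, the enzyme may digest straight through an occupied site. Therefore, end the first substrate 0–1 nt after the element, and divide its full-length signal after digestion by that in a protein-only lane. Map boundaries separately, using Dis3 and a tailed RNA. Support comes from one protein and laboratories differ, so check tailed and untailed RNAs together, confirming that both are degraded when BSA replaces the protein.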